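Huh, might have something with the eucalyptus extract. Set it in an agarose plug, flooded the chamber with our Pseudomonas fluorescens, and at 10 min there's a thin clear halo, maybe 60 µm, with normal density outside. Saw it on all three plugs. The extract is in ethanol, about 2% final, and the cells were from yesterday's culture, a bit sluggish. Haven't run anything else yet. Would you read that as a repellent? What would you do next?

Not yet. With sluggish cells, I'd first suspect a loading gap. Flooding may leave a stagnant, cell-free layer around the plug, and good swimmers cross 60 µm in seconds while non-swimmers need hours. The ethanol alone could also cause a halo, as could toxicity.

Next, compare extract, 2% ethanol and buffer plugs using fresh, vigorously swimming exponential-phase cells, with 0.1% casamino acids as a positive control for chemotaxis. Include threefold and tenfold extract dilutions at matched ethanol, and film the edges immediately and at 2, 5, 10 and 20 minutes. Also try sluggish cells around a buffer plug, where an immediate halo points to loading.

Repelled cells should keep swimming and turn away, often building a band outside the clearing. Slowing, stopping or lysis points to toxicity.

If only the extract clears and swimming stays normal, you have a good case. A motile but nonchemotactic cheA mutant losing the halo would clinch it.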